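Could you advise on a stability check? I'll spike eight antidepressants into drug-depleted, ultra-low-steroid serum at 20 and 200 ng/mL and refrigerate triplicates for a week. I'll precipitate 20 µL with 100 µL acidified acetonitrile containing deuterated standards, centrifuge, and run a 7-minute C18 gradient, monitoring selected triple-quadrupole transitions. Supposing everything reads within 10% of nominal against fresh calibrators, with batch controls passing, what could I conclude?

I'm asking myself whether anything could make a real loss look like full recovery. A native serum compound might coelute with a drug and share its transition. To conceal even a 20% loss, though, it would have to contribute at least 2 ng/mL at the low level and 20 ng/mL at the high one. A fixed background big enough for the high level would roughly double the low result. It would also show in blank serum, and matching both retention time and transition is already uncommon. With both levels reading correctly, I can dismiss that.

Could the reference have declined along with the samples? The calibrators are fresh, and the deuterated standards enter only at extraction. They correct for recovery and ion suppression, but cannot compensate for drug lost during the preceding week, whether to degradation or to the tube wall.

Then I consider the matrix. Depleted serum is processed, so its lipids, binding and enzyme activity may differ from those of fresh patient serum. For most antidepressants, which are chemically robust, I wouldn't expect that to matter over a refrigerated week. It could matter for a labile compound such as bupropion, whose breakdown depends on pH, if that is on your panel. This limits how far I'd extend the result without undermining the measurement.

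I would conclude that all eight drugs are stable, within your 10% margin, for seven days of refrigeration at 20 and 200 ng/mL in this serum and these containers. That meets the usual 15% acceptance criterion and supports storing calibrators and controls prepared this way. If you also want to claim a storage time for patient specimens, I'd confirm it in unprocessed serum.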